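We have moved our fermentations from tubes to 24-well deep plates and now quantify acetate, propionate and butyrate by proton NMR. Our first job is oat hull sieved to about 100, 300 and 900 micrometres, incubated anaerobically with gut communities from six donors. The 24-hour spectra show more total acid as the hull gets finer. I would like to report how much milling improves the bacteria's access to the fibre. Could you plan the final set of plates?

Add wells containing particles that cannot be eaten. Inert beads can modestly raise short-chain fatty acid (SCFA) production, with finer beads raising it more, even after 24 hours in 5% glucose. They may offer attachment sites or separate niches, though the mechanism is unproven. NMR counts the acid whatever caused it, so hull wells alone may overstate the role of access.

1. Put 20 mg of each hull fraction in 2 mL of minimal medium with 0.05% glucose. Include hull-free wells.
2. Wash glass beads matching your three sizes, and dispense 0, 20, 100, 250 and 500 mg per well.
3. Feed all these wells, including those with no beads, 2 mL of the same glucose medium. This matters most, because starved cultures make too little acid to reveal a physical effect. Run one series at 5% glucose and another at a concentration giving roughly the hull's SCFA yield.
4. Inoculate every condition at 1% from overnight cultures of the same six donors. Incubate anaerobically at 37°C for 24 hours.
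5. For each glucose level, fit SCFA ~ bead size + bead mass + (1 | donor). Look for output that rises with mass and falls with diameter.
6. Compare the fine-minus-coarse differences for beads and hull at similar surface area, using area = 6 × mass / (density × diameter). Any subtraction is approximate, since shape, surface chemistry and carbon supply differ. Never subtract a 500 mg bead effect directly from a 20 mg hull effect.
7. Measure pH in inoculated and sterile wells, and try a second bead material, because alkali leaching from glass could mimic the pattern.

The yield matching, area matching and leaching checks are untested precautions. Evidence for the effect is limited and results differ between labs, so let your own plates establish its size before you assign a share to access.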